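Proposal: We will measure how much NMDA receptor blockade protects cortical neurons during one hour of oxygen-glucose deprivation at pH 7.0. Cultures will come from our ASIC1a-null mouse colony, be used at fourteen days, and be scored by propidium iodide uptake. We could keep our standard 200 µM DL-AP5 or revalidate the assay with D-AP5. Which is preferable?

Review: A pathway's contribution is being inferred from one antagonist, which misleads if the compound also moves something that pulls the outcome the other way. Gadolinium, for example, can understate a neuronal sodium leak, probably because it also blocks an opposing current.

AP5 at this pH invites such a worry. The racemate's L-isomer potentiates the acid-sensing channel ASIC1a and might offset protection. Even cocktails made with D-AP5 can raise glutamate during deprivation and aggravate death through that channel. Wild-type cultures would therefore need both the pure isomer and an ASIC control.

Both complications require ASIC1a, however, and these neurons have none. Changing isomer would remove an action that cannot occur, and an ASIC1a inhibitor would have no target. I recommend keeping 200 µM DL-AP5 and making the ordinary comparison with vehicle.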